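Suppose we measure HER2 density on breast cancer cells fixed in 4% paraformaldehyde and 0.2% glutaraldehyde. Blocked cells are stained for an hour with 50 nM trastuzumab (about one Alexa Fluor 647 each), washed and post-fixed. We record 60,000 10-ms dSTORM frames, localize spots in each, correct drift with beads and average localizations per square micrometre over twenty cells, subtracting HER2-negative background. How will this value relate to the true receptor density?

I'll follow one receptor through to the final count. First it must keep an accessible epitope after fixation and bind trastuzumab. An hour at 50 nM should occupy most accessible sites, but crosslinking can hide some, internal receptors are out of reach, and one antibody can bridge two receptors. Next, the antibody needs a working dye. With random labelling averaging one dye, roughly a third of antibodies carry none, while others carry several. Together these steps might leave me with roughly 0.3 to 0.8 detectable dyes per surface receptor.

Then the dye enters the switching cycle, where it stops behaving as one countable object. Alexa Fluor 647 turns on, goes dark and returns repeatedly before bleaching, and 60,000 frames give it ten minutes to do so. A single burst can also span several 10-ms frames, each contributing another localization. I would roughly expect ten to several tens of localizations per dye, depending on buffer and illumination. To cancel that, I would have to detect only about one receptor in ten or fewer. Overlapping emitters on very HER2-rich membranes will lose some events, but I couldn't rely on that to balance the count.

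Nothing downstream removes the repeats. Drift correction gathers them into tighter spots, which can resemble receptor clusters. The negative cells subtract nonspecific signal, and averaging twenty cells preserves the multiplier.

I therefore expect the value to overstate true surface density substantially, probably severalfold to tens of times, and would report it as localization density. To estimate receptors, I would measure localizations per isolated antibody on sparsely labelled cells under identical imaging conditions, then divide the background-corrected density by that figure. Merging consecutive frames alone would miss later blinks. The result is the density of detectable bound antibodies, which still needs correction for unlabelled antibodies, occupancy and bivalent binding.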